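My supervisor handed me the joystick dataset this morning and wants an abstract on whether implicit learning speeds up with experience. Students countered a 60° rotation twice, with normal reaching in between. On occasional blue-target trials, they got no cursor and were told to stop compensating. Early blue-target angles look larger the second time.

I cannot call that implicit savings yet. Students recall their strategy quickly, so even occasional failures to drop it would inflate second-round probes, although implicit adaptation might be unchanged or smaller.

I need a rerun without switching. I can subtract an aim report from every reach angle, or clamp the cursor's direction and tell students to ignore it. Closing no-feedback blocks, after matched pauses, will back up either measure.

If relearning then looks weaker, washout feedback could be responsible. I will wash out fully and compare against first-exposure controls given equally long practice with accurate feedback.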